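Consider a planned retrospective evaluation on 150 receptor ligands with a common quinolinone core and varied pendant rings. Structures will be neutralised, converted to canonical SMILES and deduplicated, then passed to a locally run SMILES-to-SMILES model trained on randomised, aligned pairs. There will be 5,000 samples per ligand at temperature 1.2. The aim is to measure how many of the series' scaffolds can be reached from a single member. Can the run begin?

One housekeeping step also fixes the sequence in which the model encounters each molecule's parts. Equivalent notations need not be equivalent prompts. If source and target often begin alike during training, a decoder moving from left to right probably learns to leave beginnings alone and concentrate changes downstream.

Recovering this series means holding the quinolinone steady while exchanging pendant rings. Canonicalisation often places a substituent at the start, encouraging the reverse. The evaluation is therefore likely to make the series look much harder to reach than it is.

After deduplication, the inputs should be rewritten with the shared core first. The gain in sampled recall can be around fourfold, although that figure rests on little evidence and may differ here. Locate the quinolinone with a substructure query, shuffle with RDKit's RenumberAtoms, and write SMILES using canonical=False. Compare the matched atoms with _smilesAtomOutputOrder and keep one string per ligand that opens with the core, or finishes it earliest when branches are unavoidable. Supplying the opening core tokens as a forced prefix may add a smaller gain, so long as the variable positions remain free.

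Score Bemis–Murcko recall for each input, omitting its own scaffold from numerator and denominator, and average the results. Launch the full set once a small subset, at 5,000 samples each, confirms better core retention and recall than canonical inputs give.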